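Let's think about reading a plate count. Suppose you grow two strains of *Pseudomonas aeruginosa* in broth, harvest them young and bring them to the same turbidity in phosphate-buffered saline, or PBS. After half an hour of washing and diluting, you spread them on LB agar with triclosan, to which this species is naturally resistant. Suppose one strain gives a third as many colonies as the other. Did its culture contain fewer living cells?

You can't tell from those plates. Resistance under one set of conditions doesn't guarantee that every cell will form a colony under another. After that long in PBS, this organism gives fewer colonies on LB-triclosan than the very same suspension gives without the drug. One strain may keep three-quarters of its count and another only a fifth, which is enough to produce your whole difference.

Why does it happen? Perhaps PBS sensitizes the cells, or perhaps LB supplies something protective. We don't know, but we do know how to avoid it.

Repeat the handling and spread the dilutions on Vogel–Bonner minimal agar with no triclosan, which recovers cultures as well as plain LB does. For a mixed sample, you would also plate uninoculated material to see whether the background stays suppressed. Alternatively, for pure cultures like these, replace PBS with LB at every step and plate quickly, before the cells multiply.

If the gap disappears, attribute it to the counting procedure. Conclude that the cultures differ only if it persists on the minimal agar across independent runs.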